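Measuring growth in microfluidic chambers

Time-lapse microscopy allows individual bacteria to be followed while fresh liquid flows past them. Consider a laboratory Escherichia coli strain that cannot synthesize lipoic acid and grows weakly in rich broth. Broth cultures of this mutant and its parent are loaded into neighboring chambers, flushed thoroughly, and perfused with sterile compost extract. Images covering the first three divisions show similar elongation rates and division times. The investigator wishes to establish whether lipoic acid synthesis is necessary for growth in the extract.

The first divisions in any recording depend partly on material that cells acquired before loading. Perfusion replaces the surrounding liquid, but lipoic acid attached to enzymes stays inside, keeps working, and passes to daughter cells. An initial amount Q permits approximately log2(Q/Qmin) doublings, where Qmin is the least that sustains growth in the test liquid. Three normal divisions thus require only an eightfold reserve. Weak growth in broth does not exclude such a reserve, because the requirement in extract may be lower. Imaging more cells cannot resolve the matter, since all share the same history.

The decisive control is applied before the device is loaded.

1. Establish whether the mutant requires lipoic acid in a defined medium. If so, some must be provided to obtain an inoculum.
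2. Test a range of concentrations and choose one that restricts final density while maintaining viability.
3. Culture each strain in this medium at both the restrictive and a saturating concentration. The saturated cultures reveal any effect of the medium itself.
4. Perfuse each inoculum with plain extract and with supplemented extract in separate channels. Determine the supplement independently, as rescue may require a much higher dose.
5. Count cells once they have settled in the chambers, and score loading success separately. Calculate doublings as log2(final count/initial count), or follow divisions along lineages if cells wash out.
6. Record for many more generations, looking for late slowing or arrest.

Arrest that is specific to the depleted mutant and prevented by supplementation suggests that inherited cofactor sustained the original recording. Unsuccessful rescue raises the possibilities of starvation injury, inadequate delivery, or a separate function for an intermediate. Mutants blocked at early and late steps help test the last of these. Prolonged normal growth after depletion shows that the deleted step is dispensable in extract, whether through supply or a metabolic bypass.

This procedure extends growth observations on one quinone in one species, without direct measurement of the pools. For lipoic acid, carryover is a possibility that these controls must test.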